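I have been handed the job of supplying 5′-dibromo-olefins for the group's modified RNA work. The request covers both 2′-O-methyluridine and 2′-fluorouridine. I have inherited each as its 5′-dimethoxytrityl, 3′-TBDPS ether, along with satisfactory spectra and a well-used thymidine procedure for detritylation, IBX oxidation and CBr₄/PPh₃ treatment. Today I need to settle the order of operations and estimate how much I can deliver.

My first impulse is to copy the thymidine procedure, but both of my substrates are uridines with a 2′-substituent. Left unprotected, they can end up almost entirely as polar material that will not go on to olefin. The C3′-endo pucker may bring the aldehyde within reach of uracil. That is only a hypothesis, but I should still protect the base before spending stock on drier solvents or extra reagent.

So N3 benzoylation comes first, while the trityl still shields the 5′-oxygen. I will use benzoyl chloride (1.5 equivalents) with diisopropylethylamine (1.8) in pyridine, at room temperature for 3–4 hours. After detritylation and a column, I want to see no imide NH and a benzoyl carbon around 168–170 ppm. Then I can oxidize and carry the crude aldehyde into the olefination.

Those last two reactions should cost about half my material, leaving roughly a third overall. I will estimate delivery as starting moles times 0.35, after setting aside a pilot. If that pilot stays near the baseline, I will check for benzoyl loss.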